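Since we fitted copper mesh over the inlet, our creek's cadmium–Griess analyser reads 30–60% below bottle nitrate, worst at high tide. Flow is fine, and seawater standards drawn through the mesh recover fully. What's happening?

Most likely copper from the mesh is suppressing the Griess colour. Thiols and chloride in estuarine water appear to stabilise it as Cu(I), which destroys the diazonium intermediate before it forms the dye. Salt also speeds leaching, which fits high tide being worst. Clean seawater standards lack those thiols, and cadmium systems tolerate ordinary Cu(II), so full recovery doesn't clear the mesh.

Switch to a plastic guard and polymer filter, and service them more often. Don't rely on moving the mesh, as no safe spacing is known.

To confirm, run the same fresh high-tide creek water through the mesh and an all-plastic inlet, with the usual idle time. You can also repeat this with 8 mg/L glutathione, a thiol, in your seawater standard. Low readings only through the mesh point to copper.

If the gap persists over a tidal cycle without the mesh, check these:

1. The inlet may sit in saltier, lower-nitrate water, especially if it moved when the mesh was fitted. At high tide, seawater slides under the creek water that a surface bottle catches. Compare salinity and nitrate at both spots, and match the sampling depths.
2. Any guard may enclose a stagnant pocket where trapped debris consumes nitrate, even though pumping is normal. Compare syringe samples from inside and outside: low nitrate inside with good spike recovery means nitrate was lost. Clean it, use a coarser, more open guard and flush at least three line volumes.

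Flag everything since the mesh was fitted. The bias varies with salinity, so a fixed correction won't work.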